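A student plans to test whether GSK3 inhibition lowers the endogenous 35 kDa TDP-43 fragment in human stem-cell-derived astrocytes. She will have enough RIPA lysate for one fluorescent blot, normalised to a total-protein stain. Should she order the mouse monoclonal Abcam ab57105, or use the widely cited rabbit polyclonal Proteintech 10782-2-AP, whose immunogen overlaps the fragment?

A drug-induced shift in a housekeeping protein is the usual worry, but total-protein normalisation avoids that.

More important is that a reagent known for recognising a parent molecule must now report on a derivative. Binders can be selective among related forms, and whatever they ignore seems absent. Antithrombin, for example, binds only some of the sugar motifs carrying a particular sulfate, so its signal can vanish while most of that modification remains.

Here an ignored fragment would leave both groups blank, and a real response would be lost. In neuroblastoma cells, the polyclonal can detect full-length TDP-43 yet miss the basal fragment, hiding a fall of more than half. Overlap is no guarantee, and the reason is unknown.

She should order ab57105 and use it at 1:1,000 overnight at 4°C. Findings differ among laboratories, and astrocytes may behave differently, so she must check her vehicle lanes before interpreting the treatment. Their fragment, located in an overexposed view, should be strong enough to measure at less than half its intensity. Otherwise the blot is inconclusive.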